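Blocking one process can disturb another that is coupled to it, while a routine check stays normal. Capsaicin, used to silence sensory nerves, also suppresses nitric oxide production in blood vessel linings. Vessels still relax to the test agent acetylcholine, because other signals compensate. The loss shows when nitric oxide's contribution is tested separately.

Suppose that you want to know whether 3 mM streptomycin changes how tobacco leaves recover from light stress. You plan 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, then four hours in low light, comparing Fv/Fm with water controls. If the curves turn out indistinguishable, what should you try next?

Again, one reading is being asked to speak for several linked processes, any of which might change unseen.

| Role | Vessel | Leaf |
|---|---|---|
| Blocker | Capsaicin | Streptomycin |
| Intended target | Sensory nerves | Photosystem II repair |
| Also affected | Nitric oxide synthesis | Zeaxanthin epoxidation |
| Reassuring check | Acetylcholine response | Fv/Fm |

Declaring "no effect" would overlook retained zeaxanthin. The match is one of logic only, since no compensating signal has been identified in leaves.

**What to learn:** Streptomycin slows epoxidation even at matching Fv/Fm, although the epoxidase is nuclear-encoded. It may respond to blocked repair before extra damage shows.

**What to do:** Keep the mild treatment and add HPLC before exposure, at its end and during recovery. Look for similar de-epoxidation peaks, then a slower decline with streptomycin. If pigments also match, verify uptake by checking that the drug prevents Fv/Fm recovery after severe stress.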